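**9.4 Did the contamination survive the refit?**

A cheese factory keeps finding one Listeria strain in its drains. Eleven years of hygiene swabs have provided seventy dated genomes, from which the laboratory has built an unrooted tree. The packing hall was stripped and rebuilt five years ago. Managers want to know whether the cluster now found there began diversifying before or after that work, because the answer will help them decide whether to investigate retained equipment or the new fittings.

The customary workflow roots the tree by regressing root-to-tip distance on sampling date, but this overlooks shared ancestry and can choose the wrong root despite a high R². Branch durations are then forced into conflict with their substitution counts, and any comparison with the refit date inherits the problem.

As a rough guide, TreeTime, or rtt followed by node.dating, will fail diagnostics on 20-40% of strictly clocklike datasets. Supplying the correct rate does not cure this, whereas the correct root almost always does. Programs that search for the root during dating, namely BactDating, treedater and LSD, fail only a few percent of the time.

For the factory, scale the branches to numbers of substitutions and run

`bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

Apply DiagnoDating's posterior predictive and residual checks. Only then compare the credible interval for the packing hall cluster's ancestor with the refit date. An interval spanning that date leaves the question open.

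The rough rates above reflect a narrow range of simulated conditions and say nothing about how far, or which way, dates shift. To learn whether the decision is sensitive, date the tree under both rootings.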